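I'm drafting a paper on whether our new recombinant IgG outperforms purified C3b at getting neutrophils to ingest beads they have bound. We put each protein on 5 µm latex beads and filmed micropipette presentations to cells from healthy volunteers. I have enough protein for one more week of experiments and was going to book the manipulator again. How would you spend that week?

Spend it measuring how much bead fluorescence resists external quenching after free mixing. Micropipette presentation can flatter a weak opsonin enough to erase a real difference, so your films belong in the mechanics section.

Coat Atto647-oligonucleotide beads at equal densities, below the uptake plateau, and shake them with cells at 37°C. Ice the samples and give paired aliquots buffer or complementary quencher. Across all neutrophils, background-subtracted mean fluorescence gives U and Q, respectively. With r as the proportion of signal that quenched free beads retain, compare the internalized fraction, (Q/U − r)/(1 − r), volunteer by volunteer.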